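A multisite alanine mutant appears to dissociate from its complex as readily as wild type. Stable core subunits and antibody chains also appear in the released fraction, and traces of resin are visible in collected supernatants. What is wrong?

You are most likely carrying beads over into the released fraction. Sample buffer then strips off the antibody and intact complex, so bound protein is scored as released, which could hide any difference between mutant and wild type. You cannot yet tell whether the mutations affect dissociation.

Pellet agarose resin at about 1,000 g for one to two minutes and draw off the supernatant with a gel-loading tip, leaving 10 to 20 µl above the bed. Pass it through an empty fritted spin column or a low-binding 0.45 µm spin filter before adding sample buffer. For magnetic beads, clear twice on the magnet, using a fresh tube each time. A reaction volume of around 100 µl makes it easier to stay clear of the resin.

The quickest check is to split one fresh supernatant, filter half, and blot both halves. If the core subunits and antibody chains disappear with filtration, carryover was responsible.

If they persist, antibody is probably also coming off the resin. Check the release buffer for low pH or high DTT, and crosslink the antibody to the beads or use a covalently coupled nanobody resin. If only the core subunits remain, the whole complex is probably letting go of the antibody, so shorten the incubation or switch to a tighter capture, such as biotin and streptavidin.

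For the repeat, run both proteins side by side and sample at roughly 0, 5, 15 and 30 minutes, since a late endpoint can conceal slower release. Include a mock reaction without the trigger, such as ATP or kinase. Load equivalent proportions of input, released and bound material, calculate the percentage released above mock, and probe for a core subunit to confirm that each supernatant is clean.

Should the mutant still leave at the wild-type rate in clean fractions, and only with the trigger, those sites are probably not required for release under these conditions. If it also leaves in the mock, the alanines may have loosened binding and bypassed phosphorylation, so try mutating only the likeliest kinase sites.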